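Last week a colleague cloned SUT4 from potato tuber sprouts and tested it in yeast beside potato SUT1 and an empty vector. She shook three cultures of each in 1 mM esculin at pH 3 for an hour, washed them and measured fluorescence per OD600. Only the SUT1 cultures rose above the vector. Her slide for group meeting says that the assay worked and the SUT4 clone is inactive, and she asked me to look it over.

The telling detail is that both proteins received 1 mM esculin, although SUT4 has the lower affinity. At that dose, functional SUT4 can be indistinguishable from the vector, so success with SUT1 does not justify her conclusion. With an illustrative Km of 8 mM, v/Vmax = S/(Km + S) gives 11% at 1 mM substrate and 50% at 8 mM. A ninth of an already small maximum is easily lost.

She should repeat the experiment at 8 mM, including the vector. She should also switch to pH 5, since the acidity that favours SUT1 may weaken SUT4 uptake. Parallel samples should receive 20 mM sucrose, glucose or sorbitol. For real transport, she can expect sucrose to remove up to about half the signal and the others little. Such a small excess of competitor will not abolish uptake.

This remedy has not been consistent across labs, so she should verify it with her own concentration series. The word “inactive” should come off the slide, and a second negative would call for radiolabelled sucrose.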